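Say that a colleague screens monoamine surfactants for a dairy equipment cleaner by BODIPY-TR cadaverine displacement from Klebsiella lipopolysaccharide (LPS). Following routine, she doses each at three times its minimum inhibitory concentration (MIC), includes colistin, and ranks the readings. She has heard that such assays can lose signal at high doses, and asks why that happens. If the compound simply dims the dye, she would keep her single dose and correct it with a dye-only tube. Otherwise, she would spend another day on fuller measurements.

The cause has not been determined. Released probe might quench itself in mixed micelles of amphiphile and LPS, the complexes might precipitate and take probe with them, or the compound might quench the probe directly. Her dye-only tube would catch the last of these but could miss the other two. She should spend the extra day.

The behaviour itself is known for a pair of monocationic α-hydrazido acid amphiphiles with E. coli LPS, where fluorescence rises to about the MIC and falls at two to three times that dose. This is reason to check her own materials, without assuming the outcome. Where the fall occurs, it can be steep for one analogue and modest for the next, which is enough to scramble a single-dose ranking. Neither a good colistin reading nor staying below the critical micelle concentration rules it out.

The screen should be revised as follows.

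1. Dose each surfactant at one eighth, one quarter, one half, one, two and four times its MIC, both with and without LPS.
2. Use LPS (20 µg/mL) and probe (4 µg/mL) solutions in phosphate-buffered saline with 1 mM EDTA, mixed into 50 mM Tris, pH 7.4. Stir at 37 °C for 2 hours before dosing and for 30 minutes afterwards.
3. Measure emission at 620 nm with excitation at 580 nm.
4. Compute 100 × (F − F0)/(Fref − F0) from the sample (F), LPS plus probe (F0), and LPS plus probe with 60 µg/mL colistin (Fref).
5. Accept the full range where the LPS curve rises or plateaus and the control is flat. Stay below the peak where only the LPS curve drops. Reduce the doses or change assay where the control drops as well.

None of these decisions requires knowing the mechanism. She should report any descending points, omit them from binding fits, and rank the surfactants at equal molar concentrations on their ascending curves.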